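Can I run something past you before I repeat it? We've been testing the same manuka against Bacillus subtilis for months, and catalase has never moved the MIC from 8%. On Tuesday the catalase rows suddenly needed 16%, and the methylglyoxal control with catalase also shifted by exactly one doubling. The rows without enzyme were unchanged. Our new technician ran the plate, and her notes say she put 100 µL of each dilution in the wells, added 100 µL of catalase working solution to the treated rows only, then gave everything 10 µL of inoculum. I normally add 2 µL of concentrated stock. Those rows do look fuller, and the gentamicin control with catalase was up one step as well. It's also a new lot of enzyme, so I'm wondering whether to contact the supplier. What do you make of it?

It's almost certainly dilution, so hold off contacting the supplier. The treated wells held 210 µL against 110 µL, nearly halving every concentration. That explains the fuller wells and why even gentamicin moved one step. Your apparent 16% was really about 7.6%, against 7.3% in the untreated 8% wells.

- Repeat with your usual 2 µL of concentrated stock from the new lot, adding 2 µL of buffer to untreated rows. I'd expect 8% again.
- To confirm the cause, include a row given 100 µL of enzyme-free diluent, which should read 16%.
- Suspect the lot only if the shift persists at matched volumes, then compare it with the old enzyme.

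Write the stock concentration and final well volume into the protocol, since "working solution" is easily misread.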